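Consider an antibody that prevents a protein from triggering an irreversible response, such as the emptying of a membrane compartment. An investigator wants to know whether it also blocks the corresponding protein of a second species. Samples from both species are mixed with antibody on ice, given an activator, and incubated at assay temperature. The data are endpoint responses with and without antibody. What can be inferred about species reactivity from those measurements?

The response comes from target that is activated before antibody captures it. With antibody sites in excess at concentration C, the bound fraction f follows

df/dt = kon × C × (1 − f) − koff × f.

Starting from zero, with KD = koff/kon,

f(t) = [C/(C + KD)] × [1 − exp(−(kon × C + koff) × t)].

Occupancy thus approaches C/(C + KD), reaching 95% of that ceiling after about 3/(kon × C + koff).

For a slowly binding ortholog on ice, this time may far exceed the pre-incubation, even when the original target is saturated. Warming after activator addition starts a race in which activation can destroy the epitope. A cold negative therefore cannot distinguish slow binding from none.

The remedy is to pre-incubate both species at assay temperature before activation, alongside the iced samples. Include warmed controls without activator, with and without antibody. Extend the time until binding plateaus, then raise C if inhibition remains partial. Only then judge reactivity, stating the conditions.

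Constants from soluble protein at 25 °C are rough guides for membranes and do not apply on ice. Experimental support is narrow, so verify binding by native gel shift.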